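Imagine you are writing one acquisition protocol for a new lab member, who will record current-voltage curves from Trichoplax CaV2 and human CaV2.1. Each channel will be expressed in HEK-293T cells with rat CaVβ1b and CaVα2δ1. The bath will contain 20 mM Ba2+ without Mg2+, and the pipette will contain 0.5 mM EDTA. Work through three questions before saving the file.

Why won't plain steps do? Unlike its Ca2+ currents, the Trichoplax channel's Ba2+ currents decrease with each pulse, even given 60 s rests, which deforms the curve.

What should the file specify? It should hold at -100 mV, start sweeps 30 s apart and deliver a 50 ms prepulse to -200 mV immediately before each test step.

What should the newcomer expect? The Trichoplax current will be constant, but lower than its first Ba2+ response would be without the prepulse. Explain that in the instructions, and have them run this file for both channels.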